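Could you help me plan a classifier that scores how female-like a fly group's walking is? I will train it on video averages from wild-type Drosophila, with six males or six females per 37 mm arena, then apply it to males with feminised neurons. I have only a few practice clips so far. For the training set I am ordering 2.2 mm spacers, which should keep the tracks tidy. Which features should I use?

Change the order to 3 mm first. Tight headroom tends to disturb female walking more than male walking, so your classifier could learn a response to confinement that male-sized flies may never show, whatever their neurons do. You cannot assume 2.2 mm escapes this. Extra identity swaps should cost little, because your features are averages over uniform groups. Verify that on a few manually corrected clips. Then train on speed, straightness and moving time, with one row per video, calculating each separately for edge and centre so that central differences remain visible.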